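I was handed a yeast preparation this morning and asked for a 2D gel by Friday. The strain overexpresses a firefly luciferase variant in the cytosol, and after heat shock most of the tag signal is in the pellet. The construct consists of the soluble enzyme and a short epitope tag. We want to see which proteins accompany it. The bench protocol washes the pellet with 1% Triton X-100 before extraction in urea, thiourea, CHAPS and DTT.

Does anything here argue against that wash? I would be wary with a misfolded membrane protein held in disulfide-linked aggregates. Triton can merge those into larger masses that resist focusing buffer, probably because their membrane-spanning segments stick together once uncovered. For that kind of sample, I would leave detergent out of the washes.

But this construct is a cytosolic enzyme with a small tag. It has no membrane anchor, so there are no transmembrane segments for Triton to uncover. The membranes in my pellet are contaminants, and removing them should make the accompanying proteins easier to see.

I will follow the bench protocol as written. After lysis and a gentle preclear, I will collect the aggregates, wash them in 1% Triton, rinse with plain buffer and extract in the reducing urea mixture at room temperature. Then I will clarify, add ampholytes and focus. As with any extraction, I will keep the residue and blot it beside an equal proportion of the extract. I can start the lysis this afternoon.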